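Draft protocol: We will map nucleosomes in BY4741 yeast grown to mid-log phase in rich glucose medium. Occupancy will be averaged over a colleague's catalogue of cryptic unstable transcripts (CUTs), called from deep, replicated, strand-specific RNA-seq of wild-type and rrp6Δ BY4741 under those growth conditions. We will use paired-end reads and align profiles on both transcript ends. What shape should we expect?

Comments: Borrowing a list raises the question of whether all its members share the defining property. If some don't, their features enter the class average. With array-defined CUTs, an unconfirmed fifth produces most of a mild 3′ dip, probably through misclassification.

That problem depends on a gap between the listing evidence and what a sensitive, matched test would find. Your catalogue already comes from that test, so repeating it is unnecessary. Expect clear 5′ depletion and probably no well-defined 3′ trough. Proceed as drafted.

1. Use the complete catalogue.
2. Average occupancy in unscaled 500 bp windows around each end.
3. Plot protein-coding genes and stable noncoding transcripts alongside.
4. Report a flat 3′ profile as showing no well-defined depleted region, since variable termination can blur one.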